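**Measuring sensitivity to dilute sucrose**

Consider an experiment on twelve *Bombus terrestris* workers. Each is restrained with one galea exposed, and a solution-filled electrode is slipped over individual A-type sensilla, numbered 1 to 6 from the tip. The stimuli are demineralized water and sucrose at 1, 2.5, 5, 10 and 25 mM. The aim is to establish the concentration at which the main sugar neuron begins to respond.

The natural first attempt is to record all six hairs and subtract each one's water count. This assumes a constant background. Yet hairs 4–6 fire more to water than hairs 1–3, and even nonstimulating sugars shut that firing down above roughly 10 mM. If sucrose acts similarly, subtraction yields the sugar-driven spikes minus the suppressed water spikes. The shortfall can approach the whole water response and may raise the apparent threshold.

An additive position term makes the same assumption, while omitting the blank mistakes water firing for sugar detection. Nor does spike sorting help, since the two responses have not been separated and may share a cell. The remedy lies in choosing the hairs.

1. In pilot animals, confirm the quiet positions by applying water to all six. Use a lactose series to see how the remaining background varies, and settle the positions before inspecting sucrose data.
2. **Record hairs 1, 2 and 3 in every bee.** Omit any recordings of hairs 4–6 from the threshold analysis.
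3. Apply water, followed by the sucrose series, with at least three minutes between contacts.
4. Count spikes between 0.1 and 1.1 seconds after the contact artifact.
5. Assign spikes by timing, as shape is unreliable. Retain isolated spikes and bursts with 5–10 ms intervals. In doublets under 2.5 ms, discard the extra spike, which belongs to another neuron.
6. Keeping hairs separate, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Treat concentration as a factor and select the error distribution from residual checks.
7. State the lowest concentration significantly exceeding water after multiplicity correction, and the next lower one.

The result describes these sensilla and need not equal the behavioral detection limit. The positional pattern is documented in only one subspecies, so other species, appendages and sensillum types require their own water maps.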